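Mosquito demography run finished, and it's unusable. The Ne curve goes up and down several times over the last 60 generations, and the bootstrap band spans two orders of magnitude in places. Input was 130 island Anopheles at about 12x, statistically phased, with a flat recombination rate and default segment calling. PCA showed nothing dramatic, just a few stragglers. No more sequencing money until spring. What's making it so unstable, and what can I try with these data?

Most likely the IBD calls are unreliable: phasing errors in 130 highly diverse mosquitoes fragment real segments, while a flat map exaggerates lengths where recombination is low. Plot IBD coverage along each chromosome first.

- If it shows peaks, mask inversions, centromeric regions and insecticide resistance sweeps, and use a published map if available.
- If segments look fragmented, filter genotypes harder and merge gaps under about 0.6 cM, or try IBDseq, which needs no phasing.
- If a few pairs dominate, check kinship and remove siblings from shared larval collections. Rerun without the stragglers, which could be migrants or contaminated.

With only two autosomes, chromosome bootstraps will stay unstable regardless. If the curve still swings, fit a constant or two epoch model, and cross-check with an LD estimate from unlinked SNPs.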